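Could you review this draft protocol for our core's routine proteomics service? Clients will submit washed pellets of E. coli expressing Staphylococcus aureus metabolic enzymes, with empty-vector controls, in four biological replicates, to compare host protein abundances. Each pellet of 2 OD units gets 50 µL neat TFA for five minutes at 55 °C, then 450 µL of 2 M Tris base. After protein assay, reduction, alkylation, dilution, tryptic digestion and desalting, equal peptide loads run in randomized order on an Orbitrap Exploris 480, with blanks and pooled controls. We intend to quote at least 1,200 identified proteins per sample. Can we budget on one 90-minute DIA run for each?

The budget holds if the preparation yields enough digestible protein and a single run comfortably clears 1,200 identifications. Two OD units of E. coli contain roughly one to two billion cells, or a few hundred micrograms of protein. An injection needs about a microgram of peptide or less, so even substantial handling losses leave ample material.

Lysis is the next possible limit. The thick wall of Staphylococcus aureus is irrelevant here, because only its enzymes are present and the cells being extracted are E. coli, which neat TFA dissolves readily. Five minutes at 55 °C in nearly water-free acid should cause too little backbone cleavage to threaten coverage. Neutralization also works out: 50 µL of TFA is about 0.65 mmol, against 0.90 mmol of Tris. That leaves 0.25 mmol of free base and, with a pKa near 8.1, a pH around 7.7. The planned dilution lowers the salt concentration for trypsin, and desalting removes the salt before injection.

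Overexpression could consume a large share of the peptide load. However, even a recombinant enzyme making up half the protein would reduce host peptide loading only twofold. A 90-minute DIA run on an Exploris 480 can reasonably be expected to identify around 2,000 or more E. coli proteins, and a twofold dilution would mainly cost those nearest the detection limit. The accompanying shift against empty-vector controls is shared across host proteins and is handled by ordinary median normalization. Drift and carryover are already addressed by randomization, pooled controls and blanks, while four biological replicates support the abundance comparison better than repeat injections would.

The risk of missing the quoted 1,200 proteins is low. Go ahead with the protocol as drafted and budget one 90-minute DIA run per sample.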